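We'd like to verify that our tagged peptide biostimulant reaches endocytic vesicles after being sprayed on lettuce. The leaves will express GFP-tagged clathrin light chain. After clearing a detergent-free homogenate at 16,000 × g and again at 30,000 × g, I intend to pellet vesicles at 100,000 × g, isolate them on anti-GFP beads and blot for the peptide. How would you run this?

Endocytic cargo can co-purify mainly from the pellet you intend to discard. Two Phytophthora effectors do so in Nicotiana benthamiana, even though both crude pellets contain bait and effector. A sprayed peptide in lettuce could go either way.

Spin one 16,000 × g supernatant for 1 h at 30,000 × g, then for 1 h at 100,000 × g, and immunopurify each pellet. On one gel, probe eluates from equal leaf weights for peptide, clathrin and an endoplasmic reticulum marker. Keep both fractions if they perform alike, and otherwise choose the marker-free one richer in peptide.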